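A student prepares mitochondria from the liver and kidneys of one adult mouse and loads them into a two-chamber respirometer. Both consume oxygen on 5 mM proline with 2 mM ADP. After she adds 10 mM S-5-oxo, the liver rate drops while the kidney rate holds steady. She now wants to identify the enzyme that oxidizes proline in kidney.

**1. The unresponsive sample is kidney, tested only with S-5-oxo. Why does that matter?**

At this dose, S-5-oxo inhibits mouse liver respiration but barely affects kidney, although both use proline dehydrogenase. That enzyme remains the leading candidate.

**2. Doesn't the liver response validate the inhibitor?**

It does so only for liver. The difference is unexplained and little studied, so each tissue needs its own check.

**3. What should she run next?**

She should keep proline at 5 mM and titrate tetrahydro-2-furoic acid (THFA), effective in both organs, through 2, 5 and 10 mM. Progressively slower kidney respiration points to proline dehydrogenase.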